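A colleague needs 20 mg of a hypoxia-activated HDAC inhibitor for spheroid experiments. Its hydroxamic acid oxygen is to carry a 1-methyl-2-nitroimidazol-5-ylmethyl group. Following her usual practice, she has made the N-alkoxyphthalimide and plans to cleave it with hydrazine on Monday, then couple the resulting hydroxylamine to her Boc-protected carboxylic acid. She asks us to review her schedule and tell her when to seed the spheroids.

Hold off seeding, because this route is unlikely to deliver the compound. That particular hydroxylamine is unstable, and chilling it or working quickly may not help. She should convert her protected acid to the hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride. Next, she should deprotonate it with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole (a potent alkylator), and stir for 18 hours at room temperature. Expect roughly 70–85% O-alkyl product, subject to a pilot. Keep batches small and unheated, since they can run away. Seed once the deprotected prodrug is pure.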